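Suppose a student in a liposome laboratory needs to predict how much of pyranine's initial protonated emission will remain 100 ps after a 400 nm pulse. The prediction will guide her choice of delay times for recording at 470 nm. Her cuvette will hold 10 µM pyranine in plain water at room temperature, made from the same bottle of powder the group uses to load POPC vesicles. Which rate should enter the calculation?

The pulse creates N₀ excited, protonated molecules. Each can transfer its proton with rate constant k, or return to the ground state with rate constant k₀. At early times, before proton recombination contributes much,

dN/dt = −(k + k₀)N.

Emission from this form is proportional to N. Since k₀ is small beside k,

I(t)/I(0) ≈ exp(−kt).

The prediction therefore rests on choosing k for the actual sample. Pyranine trapped at 2 mM inside POPC vesicles, in succinate and magnesium buffer, has an apparent rate near half the bulk value. For that sample, one would remove external dye and measure the rate directly.

This cuvette holds dilute dye in plain water at room temperature, with neither membranes nor a concentrated loading solution. Those are the conditions under which the established rate of about 9 ns⁻¹ applies. Substitution gives

I(0.1 ns)/I(0) ≈ exp(−0.9) ≈ 0.4.

About 40% remains, before allowing for instrumental broadening. She should use 9 ns⁻¹ and space her delays closely over the first few hundred picoseconds.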